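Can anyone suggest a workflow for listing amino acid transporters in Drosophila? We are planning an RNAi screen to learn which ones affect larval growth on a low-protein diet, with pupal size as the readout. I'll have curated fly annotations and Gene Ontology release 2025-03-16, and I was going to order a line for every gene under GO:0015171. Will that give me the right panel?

Remove GO:0004970 and all its descendants from your search terms before you pull any genes. That branch describes glutamate-gated ion channels, which open in response to glutamate and conduct inorganic ions. Your release wrongly links it under amino acid transporters, and curated evidence offers no protection because evidence codes don't assess links between terms.

The confirmed example is a single Arabidopsis protein, AtGLR3.3. The size of the problem in flies isn't established, but they do have glutamate-gated channels, so look for it.

Start by exporting GO:0015171 and its is_a descendants. For each term that brings in genes, read whether an amino acid really passes across the membrane. Delete the channel branch and any other that conflicts with that requirement.

Now search direct annotations using the shortened list. Avoid downloads with parent terms already filled in, which may have the mistake built in. Keep a gene if it has separate, valid support for amino acid transport.

Arrange the results by protein family and domain, and read the records of any that look out of place. Don't reject one just for having an unusual domain.

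If you have sequence features, you can add an outlier screen. Standardize each feature set, reduce it to principal components explaining at least 95% of variance, apply an Isolation Forest, and flag proteins picked out in at least half the sets. Treat these as a reading list, since some may be real carriers. Should you later train a model, purely statistical removal belongs only in its training folds.

To learn what the cut does in flies, run the same direct annotations against the full term list too, and make sure known carriers appear in both outputs. Channels found only in the full output came through that branch. Any in the pruned output call for a review of the other admitting term, covering its links and their annotations. If both outputs are free of channels, the cut was unnecessary and either will serve. Otherwise, order from the pruned, reviewed panel.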